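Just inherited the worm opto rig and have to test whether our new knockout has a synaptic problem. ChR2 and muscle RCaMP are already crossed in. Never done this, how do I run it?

Compare the knockout with wild type carrying the same transgenes, using both brief and sustained stimulation. I'm assuming the ChR2 is in cholinergic neurons, but check, along with its variant.

1. Put L4s overnight on OP50 containing about 100 µM all-trans retinal, in the dark. Include worms without retinal and, ideally, a known synaptic mutant.

2. Mount young adults on 10% agarose pads with polystyrene beads. Avoid levamisole and azide, which ruin the response.

3. Image RCaMP with yellow-green light at about 10 frames per second, keeping settings fixed.

4. Record 10 seconds of baseline, then give one second of 470 nm light. Start near 1 mW/mm² and reduce it until wild type responds submaximally.

5. Rest for two minutes, stimulate for 60 seconds, and follow recovery. Use about 120 seconds if your rig images pooled worms, whose signal fades more slowly.

6. Record about 15 worms per genotype, blind and interleaved, on each of three days. Subtract background and any blue-light offset, then score ΔF/F, rise time and decline during stimulation, as a fraction of each trace's own peak.

Practise until wild type responds reliably, suspecting old retinal first if it doesn't. Even a severe release defect can leave the peak normal, probably because muscle compensates, so look for earlier rundown. That can reflect vesicle loading, priming or recycling. Run aldicarb (1 mM) and levamisole (0.2 mM) paralysis assays alongside. Resistance to aldicarb alone points to the neuron, and resistance to both points to muscle.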